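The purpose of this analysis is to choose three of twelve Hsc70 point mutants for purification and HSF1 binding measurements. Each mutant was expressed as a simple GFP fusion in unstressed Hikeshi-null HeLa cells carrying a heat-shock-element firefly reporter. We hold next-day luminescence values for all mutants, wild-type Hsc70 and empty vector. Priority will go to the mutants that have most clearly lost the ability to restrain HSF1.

Selecting the brightest wells as defective repressors could pick the most functional chaperones. Without Hikeshi, even wild-type Hsc70 is expected to raise luminescence: it largely misses nuclear HSF1 and may instead preserve cytoplasmic luciferase. Because that explanation is untested, these values cannot support a ranking.

We will rebuild the panel with a classical nuclear localization signal, confirm nuclear accumulation, and repeat across doses. Each score will be reporter light divided by constitutive firefly light from matched wells. Mutants advance only if they lower both this score and HSPA1A RNA less than nuclear wild-type Hsc70 does.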